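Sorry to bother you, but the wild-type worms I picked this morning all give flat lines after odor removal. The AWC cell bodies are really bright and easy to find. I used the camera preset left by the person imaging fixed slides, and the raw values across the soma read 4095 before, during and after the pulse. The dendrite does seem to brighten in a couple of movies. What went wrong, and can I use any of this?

Your camera was saturated. At 12 bits, 4095 is the maximum, so the soma couldn't read any brighter. It's an easy thing to inherit from a slide preset, and your worms are probably fine.

The soma traces can't be recovered. You can use the dendrites if their pixels stay below 4095 throughout, so check every movie, subtract background and analyze them separately as preliminary data.

Next time, lower the illumination first, then exposure or gain, until the brightest resting soma pixels read about 800 to 1,000. That leaves room for a severalfold rise. Turn off automatic exposure, test one odor removal to confirm the peak doesn't clip, and save your own preset. If it's still flat, check odor switching with dye.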